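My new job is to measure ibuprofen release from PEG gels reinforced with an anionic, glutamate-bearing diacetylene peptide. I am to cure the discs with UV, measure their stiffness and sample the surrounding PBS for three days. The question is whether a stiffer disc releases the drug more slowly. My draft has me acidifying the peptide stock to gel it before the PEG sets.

I'm crossing out the acid step. It may encourage gelation, but I need the tails to polymerize. For at least one peptide of this kind, pH 5 weakens that reaction and leaves the irradiated PEG composite roughly half as stiff as at pH 7. Overshooting to pH 9 leaves about a tenth. So every stock goes to pH 7, including the drug.

A recipe that works for that peptide is 50 mM amphiphile in 10% (w/v) 20 kDa 8-arm PEG-DBCO, cross-linked with a lysine-bearing diazide peptide at 40 mM total azide, then given 45 minutes at 365 nm. Those gels fall to around a quarter of their stiffness after a day in PBS, so I need readings during release too.

To check our sequence, I'll give 5 mM samples at pH 5, 7 and 9, and at pH 7 with our salt, 15 minutes of identical UV and compare integrated absorbance gains from 400 to 700 nm. I'll start the discs at pH 7 and assign "stiff" from the measured modulus of drug-loaded gels.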